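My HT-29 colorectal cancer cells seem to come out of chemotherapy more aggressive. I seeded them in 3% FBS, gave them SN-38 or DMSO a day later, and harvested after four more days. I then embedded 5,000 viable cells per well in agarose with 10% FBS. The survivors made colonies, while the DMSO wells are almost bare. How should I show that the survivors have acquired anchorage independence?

A quick fold change could credit SN-38 with creating an ability that the parental cells already had. Five days in 3% FBS can leave competent cells almost unable to form colonies, and 10% in the gel need not rescue them. This is not established across lines, so test it in yours.

Repeat with DMSO and SN-38 in both 3% and 10% FBS, starting at seeding. Match any recovery period between paired arms. Harvest identically into 10%, keeping the large, granular survivors, which may form colonies well. Count each suspension three times and plate 5,000 viable cells in triplicate.

After two weeks, calculate colonies divided by 5,000, and report survivors minus DMSO separately for each serum level. If the 10% DMSO cells grow and viable 3% DMSO cells do not, preculture lowered your baseline. If neither grows, check viability, the gel, and your stock's competence.

Claim a broader gain only if survivors lead at both levels. A lead at 3% alone should be reported as increased growth under that condition.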